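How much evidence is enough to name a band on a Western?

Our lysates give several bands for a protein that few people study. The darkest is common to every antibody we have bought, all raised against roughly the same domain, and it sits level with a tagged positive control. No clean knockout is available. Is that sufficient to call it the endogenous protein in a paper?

Antibodies raised against overlapping sequences can share off-targets, and a plentiful off-target can give a darker band than the intended protein. Because tags may slow migration beyond their added mass, your control can then appear to confirm it while the real protein runs faintly below. So your evidence is insufficient, and each plausible band needs its own test.

Get an antibody to an unrelated region. Compare untagged, tagged and vector-only transfections using antibodies to the protein, and trust the untagged position. Then try a knockdown, verify it at the RNA level and blot equal loads with every antibody. Name a band only if it diminishes throughout, is seen through unrelated epitopes and fits the untagged position.

Lacking a knockout, you can also add a species whose protein differs within one immunogen. The right band should be missing with that antibody yet visible with one against a conserved region. Use tissue rich in the mRNA and enrich scarce targets first, for example on phosphate-affinity beads for a phosphoprotein, or a blank lane will tell you little.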